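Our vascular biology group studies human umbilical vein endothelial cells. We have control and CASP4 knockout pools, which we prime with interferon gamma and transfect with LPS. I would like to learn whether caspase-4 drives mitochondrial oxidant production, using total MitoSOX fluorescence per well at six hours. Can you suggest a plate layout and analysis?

Use eight conditions: two genotypes, with or without LPS, with or without 5 mM glycine. Caspase-4 opens gasdermin D pores and leads to rupture, so control wells can lose their strongest responders and read deceptively low. Glycine lets the pores operate while keeping cells from bursting.

Pretreat for one hour and supplement every solution thereafter. Just before staining, assay the medium for lactate dehydrogenase. Calculate percent release as 100 × (sample − unstimulated)/(fully lysed − unstimulated), and interpret fluorescence only once glycine brings controls near the knockouts. Try an earlier endpoint or less LPS if needed. The method has little backing outside mouse macrophages and cannot rescue detachment or apoptosis, so also count the remaining cells.

Apply 2 µM MitoSOX at 37°C for 30 minutes, wash carefully, and record at 510/580 nm. Inspect some wells for misleading nuclear staining. After blank subtraction, calculate fold change over the corresponding wells without LPS. Across independent runs, use the two-way ANOVA interaction to ask whether glycine uncovers a higher control signal, which would support a caspase-4 contribution.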